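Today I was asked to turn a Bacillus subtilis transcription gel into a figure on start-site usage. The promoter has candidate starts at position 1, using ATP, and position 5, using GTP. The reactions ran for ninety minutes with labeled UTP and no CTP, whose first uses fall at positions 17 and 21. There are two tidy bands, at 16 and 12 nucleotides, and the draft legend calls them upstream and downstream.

The spacing bothers me, because the starts are four apart and so are the stops. If a chain from position 5 slips past 17 through misincorporation or contaminating CTP, it stalls at 21 with 16 nucleotides. I could get this very gel with no upstream initiation at all. For now, the upper band only sets a ceiling.

I need a matched reaction labeled solely with [γ-32P]GTP, which tags the downstream 5′ end. I'll leave out phosphatase and include dead enzyme to catch kinase activity. Any polymerase-dependent label at 16 nucleotides is read-through, and that lane's upper-to-lower ratio gives me r.

In the body-labeled lane, S will be the lower signal divided by its labeled phosphate count. Downstream RNA is then D = S(1 + r), and upstream RNA is U = (upper signal − rSn)/m, with n and m the labeled phosphate counts of the read-through and upstream 16-mers. I'll plot U/(U + D), provided little RNA passes 21 and both starts turn over similarly. The legend has to wait for that lane.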